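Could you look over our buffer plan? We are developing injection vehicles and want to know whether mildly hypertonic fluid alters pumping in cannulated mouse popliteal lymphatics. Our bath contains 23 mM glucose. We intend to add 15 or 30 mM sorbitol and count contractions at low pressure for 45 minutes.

Switch to mannitol, and check your glucose before anything else. At 23 mM, glucose can nearly silence these vessels at low pressure, so compare with 5 mM and pick a non-suppressive concentration. Sorbitol can halve rat diaphragm lymphatic frequency independently of osmolarity. That is unconfirmed in mice, but it would make your result ambiguous.

Equilibrate without mannitol, then establish how long a mannitol control matches glucose-only vessels at equal osmolarity, keeping glucose non-suppressive in both. Fit all mannitol exposure inside that period. Rat diaphragm allows only about 20 minutes, so 45 is doubtful.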